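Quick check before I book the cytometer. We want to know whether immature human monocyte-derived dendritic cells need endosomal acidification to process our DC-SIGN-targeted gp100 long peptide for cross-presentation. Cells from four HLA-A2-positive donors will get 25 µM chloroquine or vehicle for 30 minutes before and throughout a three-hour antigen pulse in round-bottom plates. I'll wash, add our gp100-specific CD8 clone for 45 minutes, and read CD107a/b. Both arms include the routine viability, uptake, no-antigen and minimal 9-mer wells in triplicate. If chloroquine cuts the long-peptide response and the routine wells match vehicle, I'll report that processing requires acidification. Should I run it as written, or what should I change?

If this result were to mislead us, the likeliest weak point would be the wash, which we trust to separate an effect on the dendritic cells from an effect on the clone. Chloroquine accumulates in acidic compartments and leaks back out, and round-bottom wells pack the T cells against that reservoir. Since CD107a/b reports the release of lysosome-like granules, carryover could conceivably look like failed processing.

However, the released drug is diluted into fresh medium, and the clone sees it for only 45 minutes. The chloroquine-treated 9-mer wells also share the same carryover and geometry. But what if those wells are stimulated so strongly that they stay maximal despite a real defect? They would exclude a disabled clone and little else. A lower dose would test carryover better, and we should also ask what else we were trusting them to cover. Besides a working T cell, presentation needs HLA-A2, which recycles through the endosomes where chloroquine collects. Abundant 9-mer could saturate the clone on fewer molecules, while scarce processed peptide might not. Neither viability nor uptake would register that loss.

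This shows a gap in the controls without predicting that the drug really lowers HLA-A2. That part has been observed experimentally in these cells, where such an exposure can reduce it and leave the 9-mer response intact. The evidence is slim, and doesn't prove that the drop causes the weaker response, but we can easily stain for it.

Let's book the cytometer, adding a surface HLA-A2 stain after chloroquine or vehicle for each donor and a submaximal 9-mer dose. If HLA-A2 is lower, we risk mistaking reduced class I for failed processing, and should report only that cross-presentation is chloroquine-sensitive.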